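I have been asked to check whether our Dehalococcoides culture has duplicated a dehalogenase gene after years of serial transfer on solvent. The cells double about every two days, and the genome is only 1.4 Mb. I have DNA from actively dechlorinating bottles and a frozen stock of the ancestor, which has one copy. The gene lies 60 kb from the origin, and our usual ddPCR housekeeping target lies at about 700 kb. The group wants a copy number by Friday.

A hasty result could call one copy a partial duplication. Replicating chromosomes carry extra origin-proximal DNA, so one copy could read 1.3–1.7 against our terminus target. Two-day doubling does not protect me, because replication may be slow too.

I will duplex the gene with a single-copy neighbor within 10 kb, outside any suspected duplication, and report gene/neighbor, expecting roughly 1 for one copy. The bias is uncertain in this species, so I will measure both gene/neighbor and neighbor/housekeeping in replicate ancestral cultures harvested at the same stage, instead of estimating from borrowed fork speeds.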